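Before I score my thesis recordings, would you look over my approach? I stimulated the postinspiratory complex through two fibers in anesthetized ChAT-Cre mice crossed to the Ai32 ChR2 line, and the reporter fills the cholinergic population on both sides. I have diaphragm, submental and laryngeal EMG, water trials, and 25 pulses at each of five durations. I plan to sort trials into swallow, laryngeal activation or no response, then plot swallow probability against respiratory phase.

Your three categories suit this experiment. I would plan for an extra one if a viral injection had left sparse, uneven expression. There is tentative evidence that such partial recruitment can imitate swallowing, with both muscles active during the pulse but peaking in reverse. Your mice inherit ChR2 and express it throughout the target population on both sides, so that concern does not apply.

Start with the water trials, which show what a swallow looks like through each animal's electrodes. Rectify and smooth both channels identically, then mark onset, peak and end. Subtracting the submental peak time from the laryngeal peak time should give a positive number. Look at the anesthesia record for any mouse that ignored the water.

Make the same measurements on the light trials, and fit burst duration against pulse duration for each response type in each mouse. A swallow keeps the normal peak order, runs past the end of a brief pulse, and lasts about as long whatever pulse you use. Laryngeal activation is dominated by the laryngeal channel and lengthens with the light, sometimes with a little submental activity. Trials without evoked activity are your nonresponses. Tag borderline traces for a second reader.

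Try your timing criteria on the water swallows before scoring everything. Leave size matching out of the definition, since swallows triggered by light can be around a third briefer, with a submental burst about half as tall.

For the plot, calculate phase as the time from the last inspiratory onset to light onset, divided by the length of the preceding undisturbed breath. Bin the trials, divide swallows by total pulses in each bin for each mouse, and then average across mice. Expect the highest probabilities in inspiration and early postinspiration. You can go ahead with the analysis as you proposed it.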